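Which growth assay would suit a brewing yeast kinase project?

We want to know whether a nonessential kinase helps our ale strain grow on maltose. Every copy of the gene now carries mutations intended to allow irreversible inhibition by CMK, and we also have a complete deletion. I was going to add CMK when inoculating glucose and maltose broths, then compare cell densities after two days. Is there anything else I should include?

Make dilution spots on solid medium your main readout. CMK inhibition can start to lift in broth after roughly one division, so two days of growth could make the kinase seem irrelevant to maltose use. Drug in agar can remain effective for days, perhaps because so few cells share it.

For each sugar, prepare plates with 10 µM CMK, added after cooling, and plates with 0.1% DMSO. Adjust the parent, engineered strain and deletion to the same density, then spot a threefold series that ends in separate colonies. Photograph daily at 30°C, comparing each strain with its solvent control. If the kinase matters especially on maltose, CMK should make the engineered strain resemble the deletion there while sparing the parent.

If you need broth, examine substrate phosphorylation 15 minutes after a 20 µM dose, or try replenishing CMK every 20–30 minutes in both mutant and parent.

The evidence covers only a few kinases and is inconsistent across labs. Blot a time course in your ale strain to see how long inhibition actually lasts.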